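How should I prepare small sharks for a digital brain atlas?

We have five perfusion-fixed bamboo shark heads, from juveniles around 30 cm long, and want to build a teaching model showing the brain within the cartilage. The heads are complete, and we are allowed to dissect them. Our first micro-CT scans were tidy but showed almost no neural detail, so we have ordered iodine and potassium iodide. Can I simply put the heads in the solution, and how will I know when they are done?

Take out both lenses before the heads touch iodine. They soak it up and harden the beam, typically leaving streaks around the eyes and a dark band between them. Your unstained images cannot predict this, and calibration cannot undo it. Support for this is preliminary and the bias has not been quantified, so inspect your own images.

1. Keep your existing scans as baselines.
2. Working on a moist head, make a short cut at the limbus, the junction of cornea and sclera. Divide the suspensory ligament and accommodatory muscle, then ease out the lens without pulling the eye. Leave the eye cup seated to spare the optic nerve and brain. Repeat on the other side.
3. Leave the braincase shut, as stain enters by the skin, nostrils, mouth and severed neck.
4. Stir one head at room temperature in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v). Change it every two days, provisionally for ten days.
5. At each change, scan the head, air and water with identical settings. Convert grey values g using HU = 1000 × (g − g_water)/(g_water − g_air).
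6. Register to the baseline and look for orbital streaks.
7. Plot profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, avoiding ventricles. Follow edge steepness, mean brain-to-cavity difference and the interquartile range within the brain.
8. Finish when the slowest region has crisp edges, strong contrast and a range past its peak. A central dip suggests incomplete staining, although myelination also affects profiles. The front may overstain before the back is ready.
9. Report regional shrinkage as 100 × (initial width − final width)/initial width. Expect to lose roughly a sixth of the width in unbuffered stain.

This endpoint suits segmentation, but does not establish that brightness reflects tissue composition alone. If your atlas needs intact eyes, retain the lenses and treat nearby values cautiously.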